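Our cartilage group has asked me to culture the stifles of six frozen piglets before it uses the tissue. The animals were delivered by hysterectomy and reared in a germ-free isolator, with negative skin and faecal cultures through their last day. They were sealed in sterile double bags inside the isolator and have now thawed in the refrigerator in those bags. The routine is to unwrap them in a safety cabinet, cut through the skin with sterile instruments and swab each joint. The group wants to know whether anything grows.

What could my blade carry into these joints? On a thawed farm piglet, it could carry a good deal. The skin is heavily colonized, organisms may spread and multiply between freezing and necropsy, and a few seconds of flame won't reach them all. That is where alcohol before flaming and a preliminary swab from a healthy-looking joint earn their place.

These animals were germ-free and have been sealed up ever since. They have no skin flora to penetrate the tissue or multiply during the thaw. I can use the routine aseptic method as written.

First I'll match the labels to the isolator records and inspect the seals, as I do for any packaged specimen. I'll disinfect the cabinet and lay out a sterile drape, instruments, swabs and labelled transport tubes. Then I'll wipe down the outer bag, open it, and change into sterile gloves to handle the inner bag and carcass.

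Working on one piglet at a time, with its body cavities closed, I'll incise over the stifle and enter the capsule. I'll rub a swab over the synovial membrane, keeping it clear of everything else, and put it straight into Amies medium. Each joint gets its own blade. After swabbing, I'll note the appearance of the joint and transfer the tissue the group needs to a sterile container.

The swabs will go to bacteriology today for the facility's standard aerobic and anaerobic cultures, along with the customary unused swab as a handling blank.

If the cultures stay clear for the full incubation, I'll report that no growth was detected under those conditions. If anything appears, I'll have it identified, check the blank and the handling records, and hold that animal's tissue until we understand the result.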